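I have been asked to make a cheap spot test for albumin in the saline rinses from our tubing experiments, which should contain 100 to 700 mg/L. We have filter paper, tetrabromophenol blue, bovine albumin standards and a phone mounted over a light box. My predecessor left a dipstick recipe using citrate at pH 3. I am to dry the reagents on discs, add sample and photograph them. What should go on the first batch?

I'll start at pH 4, drying 100 mM citrate and 5 mM dye separately. The dipstick pH keeps blanks yellow, but on paper it can make the calibration two to three times shallower. That estimate rests on limited evidence, so I'll run triplicate curves at pH 3, 4 and 5 together, reading the red channel at 15 minutes. Slope, linear range and detection limit will decide, even if the winning blank looks greenish. Then I'll vary citrate strength, since excess can flatten the response, and recheck pH after any large change.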